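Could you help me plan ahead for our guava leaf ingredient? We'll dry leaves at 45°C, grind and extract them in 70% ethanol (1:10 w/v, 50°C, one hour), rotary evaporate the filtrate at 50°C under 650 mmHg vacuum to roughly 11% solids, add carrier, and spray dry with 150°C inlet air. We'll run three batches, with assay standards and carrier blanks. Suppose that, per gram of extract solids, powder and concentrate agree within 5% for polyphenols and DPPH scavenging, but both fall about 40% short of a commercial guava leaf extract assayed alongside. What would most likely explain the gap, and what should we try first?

Let's start with what the comparison locates. Powder and concentrate agree, so spray drying costs us little. The gap arises earlier, or the commercial product started richer. Since we're measuring per gram of solids, simply extracting more of the same mixture won't close it.

We might suspect the warm evaporation, which relies on the actives being nonvolatile and reasonably stable. Guava's tannins and quercetin glycosides fit that description. Taking 650 mmHg as vacuum below atmospheric, we have about 110 mmHg absolute, where water boils near 54°C, so evaporation will slow as the ethanol leaves. Even so, a few hours at 50°C with little oxygen should cost roughly a few percent, perhaps ten, well short of 40%. Some material may precipitate, but much will be wax and chlorophyll, and we can check any deposit by redissolving it.

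Gentle drying makes a different assumption, that the tissue stays chemically quiet while it loses water. Leaves at 45°C can retain active polyphenol oxidase for hours. Guava's tannins tend to inhibit enzymes, so we shouldn't assume a large loss, but slow drying or browning would make this more plausible.

Finally, we're assuming the benchmark is comparable. Ours is a crude extract containing sugars, acids and lipids, whereas commercial extracts may use selected leaves or be enriched to a specification. Removing 40% of our solids as inactive material would close the whole gap, and leaf age and cultivar can also make substantial differences.

The likeliest explanation is therefore a difference in starting composition, from leaf source or commercial enrichment. We should first assay the filtrate before evaporation, per gram of solids, and get the supplier's specification. We expect that filtrate to be about 40% short already. If so, we keep the evaporator and dryer settings, compare leaf lots with a rapidly dried portion of each, and try resin enrichment if the gap remains.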